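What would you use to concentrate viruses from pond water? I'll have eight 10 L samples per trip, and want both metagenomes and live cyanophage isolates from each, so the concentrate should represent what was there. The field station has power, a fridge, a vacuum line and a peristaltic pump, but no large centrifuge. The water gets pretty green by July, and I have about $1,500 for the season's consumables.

I'd use tangential flow filtration with a reusable 100 kDa hollow-fiber cartridge on your peristaltic pump, since it gives one concentrate suitable for both sequencing and isolation. If a lab cartridge would eat the budget, high-flux hemodialysis filters work well at roughly $20 to $50 each.

Pass the water through 100 and 20 µm mesh, then a roughly 1 µm depth filter. Concentrate each 10 L to 100 to 200 mL, staying below about 10 psi with the return submerged, and allow an hour or two. Finish by recirculating 50 mL of permeate with the permeate line closed, and pool that rinse, which recovers virus from the membrane.

Then split it. For isolation, filter at 0.45 µm, refrigerate in the dark and inoculate hosts within days. For metagenomes, 0.22 µm gives less bacterial DNA but loses large viruses, so I'd use 0.45 µm plus DNase. In July, change prefilters as soon as they slow, and freeze them, because they hold infected cells and attached viruses. Clean or replace the cartridge between samples, and run a blank each trip.

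Iron chloride flocculation is the cheaper, easier choice if eight runs take too long, and it suits your vacuum line. It needs testing in your pond water and infectivity varies, so keep some untreated filtrate for isolations.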